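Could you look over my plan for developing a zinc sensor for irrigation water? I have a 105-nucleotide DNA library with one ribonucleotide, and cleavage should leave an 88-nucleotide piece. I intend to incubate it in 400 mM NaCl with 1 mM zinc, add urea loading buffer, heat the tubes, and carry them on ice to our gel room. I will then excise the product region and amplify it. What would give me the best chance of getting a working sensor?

Remove the salt before every gel, and move your heating block into the gel room. As salty samples cool, intact guanine-rich strands can fold within minutes despite the urea, run with your product, and overrun the selection.

Quench with a twofold excess of EDTA over zinc, ethanol-precipitate, and wash with 70% ethanol. Dissolve in 7 M urea with EDTA and no added salt, heat at 90 °C for five minutes, and load immediately. When a band emerges, confirm that the 17-nucleotide fragment also appears, using a label on that side, before claiming activity.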